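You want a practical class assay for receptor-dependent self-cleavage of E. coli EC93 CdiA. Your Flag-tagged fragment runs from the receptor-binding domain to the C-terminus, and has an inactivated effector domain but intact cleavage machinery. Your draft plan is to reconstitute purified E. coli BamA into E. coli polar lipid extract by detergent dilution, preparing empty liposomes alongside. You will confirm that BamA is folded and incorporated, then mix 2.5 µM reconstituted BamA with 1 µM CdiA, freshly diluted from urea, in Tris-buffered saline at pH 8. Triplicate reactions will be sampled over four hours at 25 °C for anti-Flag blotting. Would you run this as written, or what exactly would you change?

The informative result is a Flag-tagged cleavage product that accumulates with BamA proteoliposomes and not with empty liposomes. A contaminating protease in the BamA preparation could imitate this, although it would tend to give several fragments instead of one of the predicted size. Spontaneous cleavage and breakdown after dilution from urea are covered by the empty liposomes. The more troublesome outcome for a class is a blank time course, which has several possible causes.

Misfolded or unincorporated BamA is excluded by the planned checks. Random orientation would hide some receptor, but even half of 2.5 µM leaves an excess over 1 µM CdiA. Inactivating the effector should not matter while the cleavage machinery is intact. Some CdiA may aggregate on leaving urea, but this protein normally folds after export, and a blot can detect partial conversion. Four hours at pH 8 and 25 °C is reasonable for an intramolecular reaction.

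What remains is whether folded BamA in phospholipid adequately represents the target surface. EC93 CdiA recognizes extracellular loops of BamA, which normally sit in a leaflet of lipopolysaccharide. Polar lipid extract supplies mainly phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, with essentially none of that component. What if CdiA docks on BamA perfectly well but cannot insert into the surrounding lipid? The folding check would pass and both time courses would stay blank. The extract's bacterial origin is no protection, since its vesicles are a poor copy of the outer membrane. Bilayer thickness and headgroup therefore deserve as much suspicion as the absent lipopolysaccharide.

Principles do not say which bilayer will serve. That answer comes from a small set of experiments with this protein, and it is an unlikely one, because E. coli makes no phosphatidylcholine. Cleavage is generally undetectable in polar extract and in unsaturated or longer-chain phosphatidylcholines, but proceeds in saturated C10 to C14 phosphatidylcholines, best in DMPC. No lipopolysaccharide is needed, and empty DMPC liposomes give only about a tenth cleaved, against well over half with BamA. The reason for this preference remains uncertain. A single four-hour comparison of the two lipids would make it visible.

Make one change: prepare both the BamA and empty liposomes from DMPC, because the extract is likely to leave the class with no cleavage. Keep the other conditions, and run one pair before teaching it.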